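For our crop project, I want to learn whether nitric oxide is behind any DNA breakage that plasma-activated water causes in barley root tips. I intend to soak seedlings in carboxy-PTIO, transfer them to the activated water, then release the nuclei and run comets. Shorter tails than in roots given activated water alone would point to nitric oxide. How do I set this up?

The soak needs its own test, since any damage it causes could mask protection. Carboxy-PTIO protects bare DNA, but in embedded human lymphocytes a 30-minute application at 37 °C from 1 mM stock in distilled water yields some 60% comet damage, even without plasma. Results are mixed across labs, and certain other cells and assays show no increase or a decrease. I need to find out what barley does.

I'll give unexposed roots buffer, vehicle, scavenger or a positive-control treatment, using the real experiment's seedling batch, dose, timing and embedding. I'll work from raw scores, because removing a high baseline could fake protection. If vehicle scores above buffer, I'll correct the vehicle. If scavenger scores above vehicle, I'll first try a weaker or briefer soak. That may not work, so I'll retest unexposed roots and check that the dose at least still protects plasmid.

Clean scavenger-only roots will let me interpret shorter tails as planned. Without them, I'll report nitric oxide's part in root-cell damage as undetermined.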